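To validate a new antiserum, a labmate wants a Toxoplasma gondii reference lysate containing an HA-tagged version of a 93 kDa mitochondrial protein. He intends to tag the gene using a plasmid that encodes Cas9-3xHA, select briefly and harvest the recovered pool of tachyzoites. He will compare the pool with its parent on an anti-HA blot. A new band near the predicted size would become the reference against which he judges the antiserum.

The weak point is the identity of the reference band. Both Cas9 and the mitochondrial protein will carry HA, and the parent contains neither tagged protein, so a new band could come from either one. If he picks the wrong band, he could reject a good antiserum for failing to match it.

In the related parasite Plasmodium falciparum, pDC2-type Cas9-3xHA can be expressed after selection has finished. It gives a full-length band at about 168 kDa and a second, possibly a breakdown product, at about 95 kDa. The smaller band's size is not established for other species or constructs, so he needs a control made with his own parasites and plasmid.

The simplest revision is to check the map and use untagged Cas9, or give the target an epitope that Cas9 lacks. His comparison with the parent would then be adequate. If he keeps the present design, he should take these steps.

1. Prepare a line from the same parent that expresses the same Cas9 and has no other HA-tagged protein.
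2. Run equal amounts of tachyzoite lysate from that line, the parent and the edited pool on one gel.
3. Probe with anti-HA and image the uncut membrane, since a strip around 93 kDa would hide full-length Cas9.
4. Confirm that the Cas9 control shows the full-length band, at about 168 kDa or the size his map predicts. Without it, an empty space lower in the lane tells him nothing, and he needs a control sample that does express Cas9.
5. Look for a band in the edited pool that neither control contains.

If such a band is clearly resolved near 93 kDa, he should adopt it as the reference and test the antiserum. If the candidate overlaps a band in the Cas9 control, he should try a longer gel run, and retag the protein if the two still cannot be separated.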